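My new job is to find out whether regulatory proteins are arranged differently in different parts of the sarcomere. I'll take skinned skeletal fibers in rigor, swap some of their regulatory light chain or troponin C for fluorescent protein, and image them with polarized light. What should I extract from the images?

Most people would start by reading bright bands as structure. But partial exchange in rigor leaves light chain brightest near the thick filament's center and troponin C brightest in the I-band, at least in rabbit psoas. Labs differ on this, so I'll check my total intensity against an evenly labeled model smeared by my measured blur, and fit zonal densities if they disagree. I'll take structure from the four excitation and emission polarization pairings, which give the brightness-independent order parameter P2 = (3⟨cos²θ⟩ − 1)/2 for probe angle θ to the filament.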